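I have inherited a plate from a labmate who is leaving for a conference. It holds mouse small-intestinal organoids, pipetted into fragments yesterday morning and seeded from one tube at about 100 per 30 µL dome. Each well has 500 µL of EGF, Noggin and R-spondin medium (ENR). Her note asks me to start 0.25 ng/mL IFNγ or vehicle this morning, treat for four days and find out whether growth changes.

The usual approach is to add the cytokine and compare with vehicle, and its flaw appears when dosing comes right after passaging. Freshly injured fragments establish less well in even this much IFNγ. The vehicle group has no matching loss, so a tolerated dose ends up looking inhibitory.

Does that apply to my plate? These fragments were made yesterday and have spent about 24 hours in plain ENR. Ninety minutes is enough at this concentration, so the cause is absent. I can dose this morning, just as she asked.

First I will count the established organoids in each well for a baseline. They all came from one suspension at one time, so their histories match. Then I will replace the medium with 500 µL of ENR containing IFNγ or vehicle. With seeding as day 0, today is day 1.

On day 3 I will give fresh treatment media, and on day 5 everything goes back into plain ENR. That completes her four days. I will keep to that date, because five days of exposure can reduce Lgr5-positive stem cells despite an early rise in proliferation. Four is a reasonable working duration, although it is not proven harmless.

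On day 6 I will record number and area. Number will mostly tell me about survival, and area will tell me about growth. On day 7 I will passage every well at the same ratio, then count three days later. Relative growth is the IFNγ count divided by the vehicle count.

I should not be surprised if the counts match, since a low dose may leave them unchanged in complete ENR. If the groups do differ consistently, I can report that as an effect of IFNγ on established organoids. Nothing here calls for reseeding or further waiting, so I will warm the medium and start counting.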